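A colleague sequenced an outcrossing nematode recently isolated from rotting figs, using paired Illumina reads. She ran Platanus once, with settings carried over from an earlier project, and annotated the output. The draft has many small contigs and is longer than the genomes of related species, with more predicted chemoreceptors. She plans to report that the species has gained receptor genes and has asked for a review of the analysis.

Map the reads back and check depth and heterozygosity before interpreting any gene count. At roughly 1% heterozygosity or more, a fragmented assembly probably carries alleles as separate contigs. It can be about half again too long while lacking real sequence, so extra predictions need not be extra genes.

First, estimate haploid size and heterozygosity from the raw k-mer spectrum. Reassemble with several settings, including adjacent k-mer steps, since failure can be abrupt. Total each assembly at 200 bp and 1 kb cutoffs, and distrust any that shrinks sharply. Dropping the small contigs only conceals the damage.

Next comes the deciding test. For each assembly, map the reads, remove duplicates, call variants, and divide SNP count by sequence length. Reads map to their own allele when both are present, so excess length with unexpectedly few SNPs indicates expansion. Choose a contiguous assembly that agrees with the k-mer estimates.

If a trusted assembly of this species exists, align to it. The expanded fraction is [A − R(1 − m)]/A, where A is draft length, R is reference length, and m is the fraction of reference missing. Also count predictions without transcript or protein support, which multiply in shattered drafts. Low BUSCO duplication is no defence, because broken copies may score as fragmented or missing.

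Then compare the receptor regions with the best assembly at 98% identity, counting each reference base once. Relax to about 80% to seek collapsed paralogs. Longer regions with lower depth and heterozygosity suggest expansion, and the reverse suggests collapse. Low depth with high heterozygosity may mean both, so inspect repeats.

Finally, test functional enrichment between the assemblies, with a common 1 kb cutoff and false-discovery correction. Any significant difference is technical, and even contiguous drafts can show one. The evidence behind these magnitudes is narrow, so her own reruns must establish which settings fail.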